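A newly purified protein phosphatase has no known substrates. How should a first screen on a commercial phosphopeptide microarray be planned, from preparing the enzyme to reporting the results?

Plan it as a loss-of-signal experiment with matched controls, since signal can also fall when bound enzyme blocks detection or a contaminant acts on the peptides.

1. Confirm activity with pNPP or DiFMUP, and exchange the enzyme into phosphate-free buffer. Start with 50 mM HEPES pH 7.0, 100 mM NaCl, 1 mM DTT and 0.01% Tween 20, adding manganese or magnesium if its family requires it.
2. Choose a phosphotyrosine or phosphoserine/threonine array by sequence family. Anti-phosphotyrosine antibodies work well, but a phosphate-binding stain is better for serine and threonine, where antibodies depend strongly on context.
3. Include buffer-only, catalytically dead (equal concentration) and inhibited controls (100 µM orthovanadate for tyrosine phosphatases), plus lambda phosphatase to show which spots can lose signal. Run at least duplicates.
4. Block with BSA, since milk contains phosphoproteins, or follow the stain's protocol. Try 10 and 100 nM enzyme for 30 minutes at 30 °C, because overdigestion hides preferences.
5. Wash, detect and scan all slides together, avoiding drying and saturation.
6. Subtract background, exclude spots that are weak with buffer, and calculate percentage loss. Reproducible, dose-dependent loss above 50% is a reasonable starting cutoff. Dead mutants can trap real substrates, so investigate shared hits before discarding them.
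7. Probe for bound enzyme with an antibody. Wash parallel enzyme and buffer slides in 6 M then 3 M urea, 20 minutes each, then water, before staining. Restored signal indicates masking.
8. Confirm product formation from 10 to 20 hits as soluble peptides using malachite green or HPLC, alongside a random non-hit.

Report enzyme purity and activity, array lot, conditions, controls, normalization, hit criteria, provisional motifs and all spot data. Call the hits candidate substrates until they pass these checks and are tested on intact proteins or in cells.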